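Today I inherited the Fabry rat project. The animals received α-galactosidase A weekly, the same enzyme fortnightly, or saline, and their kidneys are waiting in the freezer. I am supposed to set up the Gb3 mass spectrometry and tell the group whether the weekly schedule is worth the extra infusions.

I should measure Gb3 with zero, one and two extra hydroxyls as separate sums. In mouse kidney, the hydroxylated classes barely respond to enzyme, leaving a floor that makes different treatments look alike in the total. I cannot assume rats match, so I'll first check each class against saline.

If the pattern holds, I'll compare schedules on the non-hydroxylated sum, using the ratio of geometric means and its confidence interval. Either way, both hydroxylated classes get their own percent-remaining columns, because the kidney is still storing whatever remains.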